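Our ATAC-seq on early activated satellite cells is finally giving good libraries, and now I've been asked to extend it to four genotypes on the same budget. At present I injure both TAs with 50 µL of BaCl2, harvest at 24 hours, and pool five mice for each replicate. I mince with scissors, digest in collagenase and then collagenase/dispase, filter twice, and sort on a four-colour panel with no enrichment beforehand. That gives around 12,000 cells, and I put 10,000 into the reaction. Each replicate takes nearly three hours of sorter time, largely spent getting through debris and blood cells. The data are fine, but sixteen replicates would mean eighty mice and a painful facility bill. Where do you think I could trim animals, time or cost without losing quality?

I'd start by cutting the injury to 10 µL of 1.2% BaCl2. It kills satellite cells as well as fibres, and 50 µL kills many more and delays the survivors' division, which probably helps explain your low 1,200 cells per TA. Inject along the muscle with a microsyringe. Pilot both volumes at 24 hours, comparing cells per TA and checking sections at several levels, since uninjured patches dilute the activated population.

Next, halve the input to 5,000 cells. ATAC-seq usually works well at that level, and even your present yield would support it with two or three mice per replicate, or 32 to 48 in total. Keep four replicates per genotype, since those give you your statistical power.

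Test this by splitting one ordinary prep into 5,000 and 2,500 cell reactions, in duplicate if numbers allow, and comparing TSS enrichment, unique fragments and fraction of reads in peaks with your existing libraries. Titrate Tn5 down as needed and set PCR cycles by qPCR. Sort into coated low-bind tubes and consider putting the digitonin directly in the tagmentation mix, which saves a lossy spin.

For sorter time, do a brief red cell lysis, then magnetic depletion of CD45 and CD31 cells, keeping the dump channel to catch stragglers. Raise the scatter threshold carefully to ignore fine debris. This could plausibly bring a smaller pool under an hour, but count satellite cells before and after depletion to check the losses. If debris remains the bottleneck, try a density cleanup.

There may be yield to gain in the digest too. Mince to a slurry, pass the digest about ten times through a 20G needle, and rinse both filters well. Redigesting whatever stays on the first filter will show whether you're discarding cells.

If you still need to pool and your licence allows, injuring the gastrocnemii as well could get you to one mouse per replicate. Use several small injections for coverage, and use the same muscles throughout. Crossing in a reporter is only worthwhile if you're breeding these lines anyway.

Pilot on your lowest-yielding genotype, then fix the protocol and process one of each genotype per sort day, so batch doesn't track genotype. Don't use your old libraries as the controls, especially as the new volume may shift the activation state, and sequence shallowly before paying for full depth.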